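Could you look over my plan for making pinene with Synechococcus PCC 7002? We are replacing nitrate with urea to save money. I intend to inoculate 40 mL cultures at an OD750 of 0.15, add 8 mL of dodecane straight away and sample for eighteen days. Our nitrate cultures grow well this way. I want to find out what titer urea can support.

Hold the dodecane back for about three days in one set of flasks, and check solvent tolerance afresh before committing to a schedule. An overlay that cyanobacteria barely notice on nitrate can inhibit them when they are dilute and living on urea. So few cells probably release little pinene early on, whereas a stunted start reduces production long afterwards.

1. Prepare urea and nitrate media, matching each 1 mM urea with 2 mM nitrate, and inoculate with cells washed twice in nitrate-free medium.
2. For each medium, give three flasks dodecane immediately, three at 72 hours and three none.
3. Divide the growth of overlaid flasks by that of solvent-free flasks in the same medium. Values well below one indicate inhibition.
4. Add the pinene left in the overlay to that withdrawn in samples, divide by 0.040 L, and adopt the timing with the higher total.

The delay is borrowed from a single Cyanothece strain, and yours may differ. If immediate addition leaves growth intact, keep your original plan.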